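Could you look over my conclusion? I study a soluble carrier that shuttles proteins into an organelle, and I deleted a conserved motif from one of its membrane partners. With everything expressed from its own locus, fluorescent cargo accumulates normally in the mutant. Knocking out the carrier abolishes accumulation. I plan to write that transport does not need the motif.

First lower the carrier to a level at which wild type still transports normally, then retest your mutant. Surplus carrier can conceal failed recycling, which a knockout cannot reveal. Try about tenfold less, calibrate for your system, and verify matched levels by immunoblot. If the mutant now falls behind while a carrier-independent cargo stays normal, the motif is required when carrier is limiting. At native expression, check also whether extra carrier pellets with the mutant's organelles, which would suggest trapping. Until then, write that the motif's role remains open.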